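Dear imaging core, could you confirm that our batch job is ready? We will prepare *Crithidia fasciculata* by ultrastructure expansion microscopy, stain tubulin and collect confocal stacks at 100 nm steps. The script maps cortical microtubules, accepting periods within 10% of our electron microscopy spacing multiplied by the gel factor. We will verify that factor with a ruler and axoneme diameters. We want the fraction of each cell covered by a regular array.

Thanks for the details. Your acceptance limits are calibrated on objects other than the one being judged. Limits like these misclassify anything whose normal values differ, even when the controls pass. In clinical laboratories, resistant *Staphylococcus pettenkoferi* can pass an antibiotic disc cutoff set for its whole genus, probably because this species normally gives unusually large clear zones.

Your ruler and axonemes vouch only for the gel and the axonemes. If the cortex expands differently, the script will reject orderly regions and understate coverage. I can't say whether it does in *Crithidia*, or in which direction.

There is good reason to check. In *Trypanosoma brucei*, cortical microtubules end up about 300 nm apart, apparently sixfold expanded, although gel, cell length and round axonemes all suggest about 4.7. Structures probably swell according to their composition.

Before we run the batch, send ten flat patches from near the coverslip. We will search their Fourier transforms over 0.8–2 times your predicted period, check that the dominant band reproduces the stripes, and set limits that cover the measured range.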